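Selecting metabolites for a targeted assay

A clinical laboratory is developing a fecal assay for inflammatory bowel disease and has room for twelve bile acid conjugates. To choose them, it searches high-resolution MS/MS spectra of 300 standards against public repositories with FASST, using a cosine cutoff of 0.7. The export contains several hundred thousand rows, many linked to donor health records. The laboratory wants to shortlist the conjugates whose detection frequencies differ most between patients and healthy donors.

The shortlist depends on detection frequencies that cannot yet be calculated. An indexed search compares simplified spectra, so peaks that argue against a match may never enter its score. Where a few shared fragments dominate, the export can overstate matches by an order of magnitude. Inspecting selected mirror plots leaves nearly all of those errors in place. The essential work is to rescore every row.

1. Retrieve each original spectrum by its universal spectrum identifier, and set aside those that are unavailable.

2. Compare the unfiltered query and hit, pairing peaks one-to-one within 0.02 Da. With consistently scaled intensities a and b, calculate cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²). Only paired peaks enter the numerator, but every peak enters the denominator. Unexplained fragments therefore lower the score.

3. Retain scores above 0.7 with at least three matched ions, and refine these cutoffs using borderline mirror plots. Review sparse spectra, such as two-ion sodium adducts, manually.

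4. Tabulate survival for each query. Losses are hard to predict and may differ between conjugates, so no single correction factor will serve.

5. Search the standards against established libraries at the same thresholds, excluding putative entries. Label matches as the same compound, an equivalent ion, an isomer or a different structure. Report the share of retained hits whose query falls in either of the last two classes. Because it covers only known structures, this is a lower bound on ambiguity and not a false discovery rate.

6. Join the health records and count positive samples in each group. Compare rankings before and after rescoring, and check whether apparent disease differences follow instrument type.

The laboratory can now choose its twelve conjugates. Their identities remain putative until confirmed against standards under identical conditions, for example by retention time within 0.1 minutes and collision cross section within 2%. Noisy or mixed spectra can fail rescoring, so nondetection does not establish absence.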